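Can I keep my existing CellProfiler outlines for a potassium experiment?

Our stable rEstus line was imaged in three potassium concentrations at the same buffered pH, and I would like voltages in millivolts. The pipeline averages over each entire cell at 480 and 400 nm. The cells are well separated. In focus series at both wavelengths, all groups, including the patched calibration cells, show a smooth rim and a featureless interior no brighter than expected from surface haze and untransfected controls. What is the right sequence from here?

You can keep them. Whole-cell averages go wrong when internal compartments hold sensor that is bright at 400 nm but barely visible at 480 nm. That light enlarges the denominator by a different amount in each cell, creates apparent depolarization, and survives subtraction of untransfected controls. In that case you would have to restrict both measurements to the rim.

However, you examined the interiors at 400 nm too, through focus and in every group, and there is no extra signal to exclude. Proceed with the ordinary analysis.

1. Leave out approximately the first second of illumination so that photoswitching has settled.
2. Apply each cell's existing outline to both channels, making sure it covers identical pixels.
3. Estimate background at each wavelength, including autofluorescence, from untransfected cells imaged with matching settings. Take the most care here, because the 400 nm signal is weak and a small subtraction error changes the ratio appreciably.
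4. Calculate R = (mean F480 − background480)/(mean F400 − background400) for every cell.
5. Run the patched cells through the same pipeline, with matching optics and bath pH. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Here Rmax is the upper plateau, ΔR is the span, Vhalf is the midpoint, and k sets the steepness. The individual cells' curves should lie almost on top of one another.
6. Obtain voltages from V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Flag ratios close to either plateau, where a little noise produces a large voltage error.
7. As a final control, expose a spare dish to 1 µM gramicidin and check that its cells read close to zero.

You can then compare the voltage distributions across your three potassium concentrations.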